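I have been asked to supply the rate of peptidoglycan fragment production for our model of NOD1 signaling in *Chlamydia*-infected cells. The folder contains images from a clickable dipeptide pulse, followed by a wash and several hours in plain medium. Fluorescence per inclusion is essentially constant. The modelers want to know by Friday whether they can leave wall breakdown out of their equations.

I cannot justify dropping that term yet. Probe held over from the pulse could be refilling the wall as fast as it is dismantled, and adding unlabeled dipeptide would not reliably stop that. I need a chase in 125 µM MP265, after confirming that it prevents labeling, with early samples and vehicle controls. I will also withdraw it after an hour and look for fluorescence returning without added probe. Rapid fading followed by recovery would mean breakdown belongs in the model. Even then, I will have measured label loss during arrest, which leaves open how much reaches NOD1.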